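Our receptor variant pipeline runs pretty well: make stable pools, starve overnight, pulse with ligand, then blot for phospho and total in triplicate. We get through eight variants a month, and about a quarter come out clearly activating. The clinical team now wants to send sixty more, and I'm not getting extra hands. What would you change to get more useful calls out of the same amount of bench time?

I'd put a 96-well screen in front of the pipeline and reserve triplicate blots for hits and borderline results. Sixty variants currently means seven or eight months, mostly spent on those that aren't clearly activating.

- Rank the list with the clinicians by whether a result would change care, set aside well-characterised variants and buy the constructs ready made.
- Use transient transfection with phospho and total ELISA or TR-FRET, since making pools and blotting probably take most of your time.
- Test no ligand, a near-EC50 dose and a saturating dose, which separates constitutive activity, hypersensitivity and loss of function.
- Run duplicate wells on two separate days, with wild type, vector, kinase-dead and a known activator on every plate.

Pilot this on about ten variants you've already called, including weak activators, and set thresholds from the wild-type scatter. Keep DNA input low, because overexpression can activate wild type. If transients blur the differences, transduce small pools in parallel and keep the plate readout.

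At your current hit rate, expect about fifteen hits plus borderlines, or roughly three months of confirmation. Include a few negatives to check for misses. With ERBB4, activating variants can match wild type after overnight starvation and a pulse, yet separate after four to eight days of growth factor deprivation. That may not hold for other receptors, so try it on a few existing negative pools, with and without continuous ligand, beside wild type and a known activator, before adopting it. Report poorly expressed variants as inconclusive and pulse-only negatives as "undetermined: no activation detected after acute stimulation", so nobody reads them as benign.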